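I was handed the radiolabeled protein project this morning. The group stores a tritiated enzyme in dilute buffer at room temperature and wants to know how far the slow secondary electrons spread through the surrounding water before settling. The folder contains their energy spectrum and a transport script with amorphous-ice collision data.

These electrons cross liquid, so I need liquid-derived elastic mean free paths for the steps and their associated angular distributions for the turns. The ice numbers, even used properly as isotropic momentum transfer, would underscatter and exaggerate my spread, mostly under 20 eV. Scaling them would only patch one energy window. Since labs disagree on how well the replacement works, I'll test pure water first against photoinjection below 2.5 eV and radiolysis at 8–14 eV, looking for about 7–8 nm root-mean-square in the latter.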